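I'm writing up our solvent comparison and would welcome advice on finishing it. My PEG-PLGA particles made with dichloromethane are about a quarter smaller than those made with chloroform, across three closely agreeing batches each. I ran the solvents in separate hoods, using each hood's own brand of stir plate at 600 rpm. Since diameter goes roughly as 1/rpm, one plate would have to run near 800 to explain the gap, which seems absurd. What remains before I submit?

Submitting now would present as a solvent effect something the plates could have produced entirely. Different models at equal settings can yield mean diameters about a third apart, which is the size of your gap. Your calculation addresses only rotation speed, whereas motor behavior, magnetic coupling and plate design may all alter the agitation that breaks up droplets. Your batches would also agree closely if each plate had a steady bias.

1. Swap the plates and make three independent batches with each solvent, keeping the vessel, bar, needle and PVA unchanged.
2. Measure at least 200 particles for each combination, and calculate a mean for every batch.
3. Fit log(mean diameter) = solvent + stirrer + interaction.
4. Claim a solvent effect if it appears within each plate, giving separate values if they differ.

If material is short, repeat at least one solvent on the other plate. Until then, write that solvent and stirrer both changed. Support for the size of this bias is sparse, so only your own repeats can establish its direction and magnitude.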